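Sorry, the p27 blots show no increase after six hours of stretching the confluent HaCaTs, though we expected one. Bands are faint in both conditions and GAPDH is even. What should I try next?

I'd get the p27 signal up first, then run a time course. Faint bands can hide a modest change, and even GAPDH says little about how well you're detecting a scarce protein.

The quickest check is to rerun your lysates beside a positive control, such as HaCaTs serum starved for 48 hours. Confluent HaCaTs should have readily detectable p27, so a faint control points to the blot, while a strong one points to your samples. I'd consider these causes in order:

- Detection may be weak. Load 30 to 40 µg on a 12 to 15% gel and transfer to 0.2 µm PVDF, about 60 minutes at 100 V wet, since small proteins can pass through. Incubate with primary overnight at 4°C and use a sensitive ECL substrate. If the control stays faint, change antibody.
- Extraction may be poor. Much of p27 is nuclear, so mild lysis can recover GAPDH more efficiently. Lyse directly on the membrane in a small volume of cold RIPA with protease and phosphatase inhibitors, then sonicate, or use hot SDS buffer.
- Six hours may be too early. Collect at 0, 6, 12 and 24 hours with matched unstretched controls. Keep time since confluence and the last feed identical, because fresh serum lowers p27.
- Stretch may not raise p27 here. Stretching quiescent epithelial sheets often promotes cell cycle entry, so unchanged or falling p27 is plausible. Add a one hour EdU pulse in parallel wells to see which way the cells are going.
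- Opposing signals may cancel. Stretch can activate growth-promoting focal adhesion kinase (FAK), masking inhibition from cell junctions. This may not hold in HaCaTs, so if EdU is also flat, check whether stretch raises phospho-FAK (Tyr925). If it does, repeat with the FAK inhibitor PF-573228 (start at 10 µM) in stretched and unstretched wells, from two hours before stretch until harvest.

Before harvesting, check that the sheet is still attached, since lifted cells won't feel the strain. Quantify three independent experiments against total protein, as GAPDH will probably saturate at these loads.

If the blot stays marginal, stain for p27 and measure nuclear intensity per cell, which can also reveal a responding subpopulation. If p27 is clearly detected and stays flat throughout, I'd accept that result for this regimen.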